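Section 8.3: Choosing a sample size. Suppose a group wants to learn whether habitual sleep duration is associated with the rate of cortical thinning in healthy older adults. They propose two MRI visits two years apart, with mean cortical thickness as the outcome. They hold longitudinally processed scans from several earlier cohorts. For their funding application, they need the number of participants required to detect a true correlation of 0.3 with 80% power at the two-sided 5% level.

The standard answer, about 85, assumes that thinning is measured perfectly. A whole-cortex mean may seem close enough, but averaging discards real differences between people about as fast as it discards error. Its reliability resembles that of an ordinary region, or slightly exceeds it.

Estimate that reliability before budgeting. The slope variance S should come from similar adults with at least four scans across more than four years, expressed in percent per year after removing nonlinear age, sex and scanner effects. The error variance E is half the variance of percentage differences between rescans days to weeks apart. Assuming linear change and independent errors, R = S/(S + E/T), where T is the sum of squared deviations of visit times from their mean.

The observable correlation is r = 0.3√R, and the required sample is approximately (2.8/atanh r)² + 3. If R were 0.2, the group would need about 430 people. Waiting four years raises T from 2 to 8 and R to 0.5, cutting that to about 175.

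Because estimates differ considerably between datasets, repeat the calculation with several source cohorts and budget for the less favourable values.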